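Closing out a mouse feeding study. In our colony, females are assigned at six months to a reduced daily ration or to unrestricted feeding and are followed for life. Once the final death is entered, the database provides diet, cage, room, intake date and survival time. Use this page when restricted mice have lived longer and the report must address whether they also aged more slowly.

1. Lead with Kaplan–Meier curves and the Cox hazard ratio, since overall benefit can hold steady when its components do not.
2. Fit a·exp(bt), the Gompertz hazard, to each arm from the day rationing began. Tabulate a beside ln(2)/b, the mortality doubling time, with intervals, because an error in one parameter shifts the other.
3. Plot the fits over the observed curves, then refit with later entry and with the oldest survivors censored. This exposes dependence on a few deaths.
4. Count your independent intakes. **With only one, stop at "restriction extended survival."** Even an overwhelming slope effect may not return, and cage bootstraps cannot measure variation between intakes.
5. With two, fit them separately and divide the difference between their slope effects by √(SE₁² + SE₂²) to obtain a z score. Treat log baseline effects likewise. Assign a label only when direction and magnitude recur.
6. Record chow, feeding schedule and housing, because disagreement could reflect real conditions or fitting artifacts.

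These precautions rest on little evidence and have not been formally validated.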